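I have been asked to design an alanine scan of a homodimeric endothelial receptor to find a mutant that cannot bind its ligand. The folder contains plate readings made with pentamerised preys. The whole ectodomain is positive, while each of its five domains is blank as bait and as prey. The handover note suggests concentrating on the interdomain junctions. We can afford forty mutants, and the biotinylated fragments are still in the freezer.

Those blanks don't justify targeting junctions. A domain can fail both ways on plates yet bind normally by surface plasmon resonance, though how often is unknown. I'll first capture all five and the whole ectodomain at equal molar densities on streptavidin chips, inject freshly gel-filtered monomeric ligand, subtract a tag-only reference and compare affinities. If one binds specifically and saturably with near-intact KD, my mutants go there. Only if all fail again, and I have checked folding and oligomeric state, will I try adjacent pairs or forced dimers.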